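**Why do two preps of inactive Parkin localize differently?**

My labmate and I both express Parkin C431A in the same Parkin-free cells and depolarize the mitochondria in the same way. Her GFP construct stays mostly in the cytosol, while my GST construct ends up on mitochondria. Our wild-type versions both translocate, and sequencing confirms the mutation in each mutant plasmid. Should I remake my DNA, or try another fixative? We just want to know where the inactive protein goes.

**Best answer**

Your DNA and fixative are probably fine. This is the expected difference between those tags, because GST dimerizes.

Her fusion relies on a feedback loop in which Parkin lays down ubiquitin and PINK1 phosphorylates it, attracting more Parkin. C431A breaks the loop. Yours can build up on the sparse phospho-ubiquitin already there, probably because every bound molecule brings a second one. Active Parkin runs the loop with either tag, which is why your wild types agree.

To confirm this, process all four constructs together with vehicle controls, scoring upwards of 100 cells per condition in each of three repeats. Also introduce A320R into your mutant, which should prevent recruitment by impairing phospho-ubiquitin binding. Use a small or monomeric tag when asking whether catalysis is needed. The rescue has been characterized only with overexpression in one cell line, and it does not establish working mitophagy.

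Self-association can be useful, too. Put the oligomeric Ash tag on C431A and tetrameric Azami-Green on an E2, and their short-lived interaction becomes visible as foci.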